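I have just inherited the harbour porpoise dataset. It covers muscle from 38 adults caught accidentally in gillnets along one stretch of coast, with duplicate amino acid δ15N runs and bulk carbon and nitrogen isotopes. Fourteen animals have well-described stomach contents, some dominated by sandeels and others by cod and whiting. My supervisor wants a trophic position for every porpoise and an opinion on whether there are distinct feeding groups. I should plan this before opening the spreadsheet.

My reflex is glutamic acid minus phenylalanine, but that tends to put cetaceans too low. The gap opens by less than the assumed 7.6‰ per step, partly because phenylalanine seems to rise as well. Proline behaves sensibly in Norwegian killer whale skin, so it is my candidate. Still, I have another species and another tissue, and labs do not consistently find that it works. The check against diet therefore matters most.

First I will plot duplicate disagreement against peak size and discard values below the point where it starts growing.

For the fourteen reference animals, I will work out expected trophic position as one plus the diet-weighted mean of their prey's positions. Against that I will set TP = 1 + (Pro − Phe − 3.1)/4.5. Stomachs are snapshots, so I expect scatter, but a large offset or reversed diet groups would mean I cannot use these estimates.

If it holds, I will calculate the rest, with SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where the s terms are analytical standard deviations. That is about 1.5 levels at TP 4. Much of it is common to my animals, so I can compare them with each other, though not with skin samples or other populations. I will rerun everyone with 5.5 as the divisor, purely for sensitivity, since that value was fitted afterwards to fish-eating killer whales.

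High phenylalanine need not mean that a porpoise fed elsewhere. I will regress Phe + Lys on bulk δ13C and δ15N. Strong relationships would suggest different baselines, while weak ones among neighbours would favour trophic enrichment.

For feeding groups, TP is too blunt and threonine too inconsistent between tissues. I will cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, with Euclidean distance and complete linkage. I will name the clusters only if the reference animals sort sensibly among them.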